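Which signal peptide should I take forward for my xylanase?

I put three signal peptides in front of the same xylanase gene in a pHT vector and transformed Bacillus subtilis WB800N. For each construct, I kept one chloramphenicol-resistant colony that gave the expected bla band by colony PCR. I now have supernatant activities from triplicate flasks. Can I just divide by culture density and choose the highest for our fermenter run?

Best answer: Before ranking them, establish that each clone contains free plasmid. WB800N has a pBR322-derived plasmid integrated at ispA, including bla, the ColE1 origin, part of tetA and a cat gene disrupted by neo. Your PCR should therefore be positive even without transformation. Your vector can also recombine there, giving resistant cells with an integrated cassette or only the marker. A good signal peptide could lose simply through low gene dosage, and replicate flasks of one clone would not reveal that.

Restreak several colonies per construct. Miniprep them alongside untransformed WB800N, starting with 1 mg/mL lysozyme for 30 minutes at 37 °C. Run uncut and digested samples beside the original plasmids. Keep clones showing free plasmid and every expected fragment, with neither appearing in the host lanes. Compare activity per unit of culture density among those clones, and check the plasmid again at harvest.

How often integration happens is unmeasured, so your present clones may pass. If you can switch hosts, the markerless strain KO7 avoids this problem.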